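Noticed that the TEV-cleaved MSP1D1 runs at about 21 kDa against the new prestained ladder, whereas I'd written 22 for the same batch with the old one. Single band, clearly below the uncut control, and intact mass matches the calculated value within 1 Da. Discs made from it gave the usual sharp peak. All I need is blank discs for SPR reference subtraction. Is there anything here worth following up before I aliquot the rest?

No, go ahead and aliquot it. Prestained markers carry dye that changes their mobility, so a 1 kDa difference between ladders is entirely ordinary. The intact mass establishes that you have the right protein, the shift from the uncut control confirms cleavage, and the sharp peak shows that it makes good discs.

Freeze single-use portions in liquid nitrogen and store them at −80 °C. Record the intact mass as the batch value, with the ladder's name beside the apparent size so that nobody wonders about it later.

For the SPR blanks, use the same lipids and buffer as your sample discs, and aim for a similar number of discs on each surface. Cleaved scaffold has no His tag, so if you're capturing on NTA or anti-His, the blanks will need tagged scaffold.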